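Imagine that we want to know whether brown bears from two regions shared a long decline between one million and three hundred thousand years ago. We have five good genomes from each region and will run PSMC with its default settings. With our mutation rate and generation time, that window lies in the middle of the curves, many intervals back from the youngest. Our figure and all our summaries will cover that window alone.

The usual approach is one default run per genome, and its weakness is that it can throw up a false spike in a single recent interval. Splitting the first interval can remove such a spike or, in some genomes, add one, so claims about recent history call for comparing split and unsplit runs. But look at our window. We are asking about a broad, ancient trend, and the youngest intervals enter nothing that we report. So we run `"4+25*2+4+6"` on all ten bears and compare the declines as planned.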